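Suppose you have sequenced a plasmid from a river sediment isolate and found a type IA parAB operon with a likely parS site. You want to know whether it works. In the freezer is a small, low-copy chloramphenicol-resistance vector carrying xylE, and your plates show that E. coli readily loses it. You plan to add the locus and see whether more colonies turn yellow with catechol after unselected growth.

Before you clone, think about where ParB goes. It loads at parS and travels along the DNA, sometimes for kilobases, and it can silence the genes your vector depends on. You could get a negative answer from a perfectly good locus. A terminator will not stop it, and a spacer may be too short.

So we put a protein in its way. Place one symmetric, high-affinity lac operator before the operon's promoter and another beyond parS. The origin, replication genes, marker and xylE stay outside.

Now comes the step to remember: put lacIq on the plasmid. Operators are only binding sites. Without plentiful LacI, most cells may lose the plasmid within twenty generations, whereas with it most may keep it. Leave out IPTG, which releases the repressor.

Score the yellow fraction on nonselective plates at 0, 20 and 40 generations in three cultures, and verify by replica plating. The barrier rests on limited, indirect evidence, so test empty and loaded vectors with and without lacIq, and check copy number by qPCR.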